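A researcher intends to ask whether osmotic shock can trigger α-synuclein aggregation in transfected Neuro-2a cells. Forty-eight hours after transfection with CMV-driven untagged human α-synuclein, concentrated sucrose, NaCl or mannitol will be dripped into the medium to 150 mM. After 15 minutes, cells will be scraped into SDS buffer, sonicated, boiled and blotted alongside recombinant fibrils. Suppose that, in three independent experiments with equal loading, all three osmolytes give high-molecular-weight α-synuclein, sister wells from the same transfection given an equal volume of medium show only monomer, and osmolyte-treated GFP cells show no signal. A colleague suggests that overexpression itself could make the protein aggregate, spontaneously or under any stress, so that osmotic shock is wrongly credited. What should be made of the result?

Boiling in SDS and blotting is a method built for soluble proteins that dissociate into monomers. Using it to detect aggregation relies on the assemblies surviving that treatment and on the unassembled protein running cleanly. α-Synuclein suits this reasonably well: the free protein runs as a monomer, while aggregated forms can partly resist SDS, as the fibril lane can show. The protein is untagged, so no fusion partner is driving assembly, and the blank GFP lanes argue against antibody cross-reaction with a stress-induced host protein.

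The colleague's concern is reasonable in principle, because aggregation depends on concentration and CMV expression is high. To explain the result, however, spontaneous aggregates would have to be present without the shock. The sister wells share the transfection, expression level, added volume and lysis, yet show only monomer. Fifteen minutes is also too short for expression to diverge appreciably. Overexpression may make the cells susceptible, but it cannot account for the difference between wells.

The suggestion that any stress would do is a question about specificity. Even if heat or oxidants also worked, osmotic shock would remain a trigger. A salt, a disaccharide and a sugar alcohol all give the same outcome, which makes solute-specific chemistry unlikely and points to their shared effect of drawing water out of cells. Mechanical disturbance from the addition is covered by the medium control.

The result should be accepted as showing that osmotic shock rapidly triggers high-molecular-weight, SDS-resistant α-synuclein in these overexpressing cells. Whether the species are amyloid fibrils, form at endogenous levels or also follow other stresses are follow-up questions that leave this conclusion intact. The dripping procedure should be reported exactly, since cells briefly encounter more than the final 150 mM.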